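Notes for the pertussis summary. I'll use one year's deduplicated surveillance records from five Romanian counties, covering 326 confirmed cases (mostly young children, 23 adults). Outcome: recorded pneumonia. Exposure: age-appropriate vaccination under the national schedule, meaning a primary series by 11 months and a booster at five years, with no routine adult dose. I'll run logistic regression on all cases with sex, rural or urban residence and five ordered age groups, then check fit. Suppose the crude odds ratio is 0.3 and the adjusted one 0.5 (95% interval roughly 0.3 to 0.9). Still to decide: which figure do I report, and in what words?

Logistic regression compares the odds of pneumonia by vaccination status while holding the other covariates fixed. Age matters most here, because it affects both vaccination status and the risk of pneumonia. The crude 0.3 mixes such differences into the vaccine comparison, so a move to 0.5 after adjustment is unsurprising.

The adults give me brief pause, since being appropriately vaccinated means little when no adult dose is scheduled. To distort the estimate, they would have to carry substantial weight in it. They are only 23 of 326 cases, about 7%, and probably contribute very few pneumonias. Age adjustment also absorbs their different baseline risk, and if they share an age category and vaccination code, they supply almost no information about the vaccination coefficient. The children drive the result, so I will keep all cases and state how adults were coded.

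I will lead with the adjusted figure and give the crude one alongside it:

“Among 326 confirmed pertussis cases, mostly young children, reported in five Romanian counties over one year, age-appropriate vaccination was associated with about half the odds of recorded pneumonia after adjustment for age group, sex and residence (adjusted odds ratio 0.5, 95% confidence interval approximately 0.3 to 0.9; crude odds ratio 0.3). This is consistent with vaccination reducing severity among people who develop pertussis, although the size of the reduction is imprecisely estimated.”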